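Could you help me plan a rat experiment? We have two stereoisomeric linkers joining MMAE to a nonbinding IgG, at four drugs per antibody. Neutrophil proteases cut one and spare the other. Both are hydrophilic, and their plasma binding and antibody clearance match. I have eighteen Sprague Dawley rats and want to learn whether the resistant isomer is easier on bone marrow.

Most people would inject once and count cells within a week. That risks a false negative, because early damage seems to follow hydrophobicity, which you have matched, while cleavage damage builds with repetition.

Assign six rats each to vehicle and the two conjugates. Give 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before the second and fourth doses and on day 29, then grade sternal and femoral marrow. Make the late comparison primary. Evidence for this schedule is thin, but finish it even if day 8 looks normal.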